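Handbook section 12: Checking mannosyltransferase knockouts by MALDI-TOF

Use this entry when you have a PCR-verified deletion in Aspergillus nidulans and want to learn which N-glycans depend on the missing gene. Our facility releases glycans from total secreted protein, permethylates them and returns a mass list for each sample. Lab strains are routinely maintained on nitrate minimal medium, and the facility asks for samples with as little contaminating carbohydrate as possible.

1. Grow every strain in both Sabouraud broth and minimal medium, despite the request for clean samples. A knockout can only lose what its parent makes. Wild-type A. fumigatus produces detectable Och1-dependent glycans in Sabouraud, yet resembles the knockout in minimal medium.
2. Include the parent, the knockout and a gpdA-driven complemented strain. Constitutive expression tests whether the enzyme can work, although it may inflate product levels.
3. Use one broth batch and submit an uninoculated sample, because this identifies masses contributed by the medium.
4. Request acquisition well above the mass of Man9GlcNAc2, since extended glycans could otherwise be missed.
5. Assign a signal to the enzyme only if the parent has it, the knockout and blank lack it, and complementation restores it. Follow with mannosidase digestion, because mass does not establish linkage.
6. If only the constitutive strain gives extra signals, try further media, since induction is probably lacking and Sabouraud may not suit this species or gene. If all strains match, check expression and consider redundant enzymes.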